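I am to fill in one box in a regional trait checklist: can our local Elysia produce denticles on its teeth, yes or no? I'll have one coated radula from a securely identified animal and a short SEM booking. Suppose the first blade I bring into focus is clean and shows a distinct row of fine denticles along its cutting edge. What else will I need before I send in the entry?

A rushed "no" would be the risky answer, since one smooth tooth can share a radula with denticulate ones. That happens in Elysia aowthai, and I would search both limbs before calling our species smooth.

But my first tooth would be plainly denticulate, and I am asked only whether the animal can make denticles. No number of smooth neighbours could reverse that, whatever made them smooth. I am not claiming that all its teeth match. I'll save the micrograph, enter "yes" and finish there.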